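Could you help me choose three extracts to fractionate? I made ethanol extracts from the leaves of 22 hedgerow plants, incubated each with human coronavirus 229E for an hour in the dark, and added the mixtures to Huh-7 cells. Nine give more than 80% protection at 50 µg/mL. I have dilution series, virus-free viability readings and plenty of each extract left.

Choose extracts that protect better than their pheophorbide A content predicts. This common chlorophyll breakdown product can explain an entire hit at just 0.1% by mass, even with dark incubation.

Quantify it against a standard by HPLC at 650 nm, and measure the pure compound's dose-response curve in your assay. Read predicted protection at extract dose × pigment mass fraction, then subtract that from measured protection. Advance the strong, non-toxic hits with the largest excess beyond uncertainty, diluting whenever predictions approach 100%. Results differ between laboratories, so let your curve confirm that the pigment matters.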